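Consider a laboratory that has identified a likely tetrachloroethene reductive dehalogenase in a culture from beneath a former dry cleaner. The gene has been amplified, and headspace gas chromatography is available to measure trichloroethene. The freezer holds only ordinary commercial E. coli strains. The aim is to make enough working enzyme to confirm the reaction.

Begin with the gene under trc in DH5α. The customary T7 system in BL21(DE3) can yield little activity from enzymes that require cobalamin and two [4Fe-4S] clusters, and changing the host alone can bring a severalfold gain.

Native B12 uptake supports useful activity, but adding btuCEDFB on high-copy pRSFDuet can roughly double both activity and cobalt loading. Although nominally T7-driven, this helper does not require a DE3 host. Background transcription is a plausible, unconfirmed explanation.

Grow cells aerobically in rich medium, supplying 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, chill, purge with nitrogen, and add iron, cysteine and 1 mM IPTG. Incubate overnight at 15 °C and exclude oxygen thereafter.

Evidence for this host preference is narrow, so verify it with a known enzyme. Compare hosts bearing identical plasmids, include the helper's empty vector, and measure product per amount of cells using titanium(III) citrate and methyl viologen. Should a strain engineered for iron-sulfur assembly become available, give it priority.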